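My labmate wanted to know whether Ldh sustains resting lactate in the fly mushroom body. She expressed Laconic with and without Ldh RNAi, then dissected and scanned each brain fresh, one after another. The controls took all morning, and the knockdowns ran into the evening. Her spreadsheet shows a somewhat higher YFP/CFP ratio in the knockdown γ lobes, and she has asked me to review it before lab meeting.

Data like these arise when live imaging is assumed to be essential, so sampling stretches out and genotype becomes confounded with circadian time. Laconic can retain relative differences after fixation. She should dissect both groups in PBS at one hour, fix all for 30 minutes in ice-cold 4% paraformaldehyde, and image afterward. Because the evidence is limited, she should confirm that a 40 mM lactate bath before fixation lowers YFP/CFP relative to PBS. If the knockdown γ ratio remains higher, lactate is lower, suggesting that Ldh maintains the resting pool.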